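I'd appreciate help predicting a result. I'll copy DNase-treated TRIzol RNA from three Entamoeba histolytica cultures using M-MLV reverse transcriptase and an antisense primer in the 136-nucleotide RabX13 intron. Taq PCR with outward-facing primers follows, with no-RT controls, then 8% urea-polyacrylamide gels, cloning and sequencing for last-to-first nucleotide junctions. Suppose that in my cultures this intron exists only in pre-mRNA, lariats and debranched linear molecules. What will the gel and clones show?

Expect a reverse-transcription-dependent band, possibly faint, that is somewhat shorter than the product predicted for a full 136-nucleotide circle. Its clones should show the branch point joined to the intron's first nucleotide, with no reproducible last-to-first junction. The no-RT lanes should be empty apart from any primer dimers.

Pre-mRNA and debranched linear introns give cDNA on which your primers point away from each other, so neither amplifies exponentially. A lariat does amplify, because M-MLV can copy to the intron's 5′ end, occasionally cross the 2′–5′ bond, and continue around the loop. That route skips the tail between the branch point and the 3′ splice site, so the product is shorter by the tail's length. The enzyme often misincorporates at the branch, so expect a substitution or small deletion at that adenosine.

Could template switching fake a circle? The enzyme would have to run off the intron's 5′ end and resume exactly at an intron's last nucleotide. Free intron ends are a minute fraction of the available ends in total RNA, and switches guided by short sequence matches would usually land elsewhere. That could yield an occasional odd clone, but it is unlikely to give the same exact junction across three cultures while lariats supply a ready template.

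The tail may be short enough to make the gel shift subtle, so use the sequences to identify the product as lariat-derived.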